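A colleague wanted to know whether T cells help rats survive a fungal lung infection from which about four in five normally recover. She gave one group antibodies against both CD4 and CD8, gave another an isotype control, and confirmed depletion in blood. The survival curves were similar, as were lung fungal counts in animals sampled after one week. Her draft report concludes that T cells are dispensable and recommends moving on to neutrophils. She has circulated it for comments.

Survival after losing two T cell subsets need not be lower than survival after losing one. The subsets regulate each other and can damage tissue, so removing one may leave a harmful response that disappears when both are gone. Her curves are therefore compatible with large subset effects. Such a reversal rests on one immunodeficient mouse model of viral infection, and several other models lack it, so she must check her rats directly.

The essential repair is to run isotype, anti-CD4, anti-CD8, and combined groups side by side. She should then proceed as follows.

1. Choose group sizes that give 80% power for the smallest single-depletion effect worth finding. Moderate effects can require many dozens of rats per group.

2. Verify depletion in the lungs of a few extra animals, and confirm that the untargeted subset's numbers are preserved.

3. Keep depleting through recovery, record weights every day, and count lung fungi at around three weeks, noting that only survivors contribute. Matching burdens at one week do not establish eventual clearance.

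4. Use log-rank tests at 0.05/3 for each depletion against control, and corrected tests for the combination against each single depletion.

5. Calculate the interaction from surviving fractions as S(combined) − S(anti-CD4) − S(anti-CD8) + S(isotype). For its approximate standard error, add the four values of S(1−S)/n and take the square root.

6. Replicate any finding that one antibody is worse than two, and score lung injury. More injury without more fungus suggests immune damage. Measure early IgG and interferon gamma too, since CD4 loss can lower both.

A survival shift in either direction justifies further work, and slower recovery or clearance alone suggests a role in resolution. The word "dispensable" should wait until the confidence intervals for all three depletions rule out meaningful effects.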